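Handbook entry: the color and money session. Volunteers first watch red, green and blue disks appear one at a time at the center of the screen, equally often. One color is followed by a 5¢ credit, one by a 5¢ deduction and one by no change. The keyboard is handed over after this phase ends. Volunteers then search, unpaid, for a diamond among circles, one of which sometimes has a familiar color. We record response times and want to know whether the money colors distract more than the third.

Keep the training as it is, and run the usual comparison of distractor conditions.

Payoffs need redesigning when people search for a loss color and are charged more for missing it than for finding it. Expected payoff if correct minus expected payoff if missed is then positive, so apparent capture by loss may reflect reward. The remedy there is to put the loss on correct responses, score all misses as zero, equate correct responses and check for withholding. Here, volunteers make no responses during training. Nothing they do reduces a deduction, no color collects extra successful responses, and there is no answer to withhold.

1. Counterbalance the assignment of colors to outcomes, so that a naturally conspicuous hue cannot pass for an effect of money.
2. Keep the equal presentation counts and shuffle their order. This already matches exposure across colors.
3. Mix four kinds of test trial: gain distractor, loss distractor, neutral distractor and no trained color. Keep the target defined by shape, so that color is irrelevant to the task.
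4. Compute each person's mean correct response time in each condition. Inspect errors too, since slower answers can reflect greater caution.
5. Subtract the neutral mean from the gain and loss means. The neutral color was seen equally often, so this controls for familiarity.
6. Confirm gain capture, which shows that training had an effect, and then compare gain with loss directly. Assess loss against neutral with a Bayes factor, because effects are small and a nonsignificant difference may be inconclusive.
7. Report the result as the effect of colors that predicted small gains or losses. Do not extend it to stronger outcomes such as shock, or treat a null as evidence about suppression, which this test detects poorly.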